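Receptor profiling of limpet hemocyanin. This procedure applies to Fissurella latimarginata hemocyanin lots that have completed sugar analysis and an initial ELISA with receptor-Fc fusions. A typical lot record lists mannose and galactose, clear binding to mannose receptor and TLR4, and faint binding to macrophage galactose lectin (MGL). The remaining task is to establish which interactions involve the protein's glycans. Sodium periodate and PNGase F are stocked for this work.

A hasty report would call oxidized hemocyanin sugar-free and then misread increased MGL binding as an artifact or as recognition of protein. Periodate spares residues without vicinal diols, including 3-substituted galactose and GalNAc.

1. Write a prediction for each receptor. After oxidation, expect less mannose receptor and TLR4 binding but more MGL binding, possibly because inner sugars become accessible. After PNGase F, expect the first two to drop and MGL to stay put. The evidence covers few proteins, and the mechanism is unproven.

2. Prepare native, mock-treated, oxidized and enzyme-treated samples. Use several periodate concentrations, because dose may decide whether ligands are exposed or destroyed.

3. If denaturation causes aggregation, dissociate the protein in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, and digest for 24 hours at 37 °C. Restore calcium afterward, since C-type lectins need it.

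4. Carry a dissociated aliquot through without enzyme. Removing N-glycans can disassemble oligomers, and this control helps separate structural effects from sugar loss. Periodate tends instead to crosslink subunits through Schiff bases.

5. Survey the remaining sugars on immobilized protein with labeled lectins of several specificities. Oxidized material may label poorly at amines and fail to enter resolving gels.

6. Verify any gain. Test other Fc-tagged receptors on the same sample, and MGL on an oxidized nonbinding glycoprotein. A gain limited to particular pairs argues against general aldehyde capture. Also reduce residual aldehydes and check that EDTA and GalNAc inhibit binding to the oxidized hemocyanin itself.

7. Record both treatments as partial. PNGase F leaves O-glycans and N-glycans with core α1-3 fucose, so persistent binding after either treatment does not demonstrate glycan independence.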